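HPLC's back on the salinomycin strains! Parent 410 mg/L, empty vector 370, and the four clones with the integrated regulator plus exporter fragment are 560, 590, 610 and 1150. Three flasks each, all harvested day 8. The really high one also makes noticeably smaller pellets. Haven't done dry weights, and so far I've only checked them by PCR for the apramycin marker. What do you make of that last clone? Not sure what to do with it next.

My guess is that the 1150 is real, but that this clone has something extra going on. The other three agree at about 590, or 1.6 times the empty vector, and that is the effect I'd credit to your construct. The likeliest explanation for the further doubling is a spontaneous change that gives smaller pellets, which improves oxygen supply and can increase productive biomass. Next would be tandem copies of the construct, or integration at a secondary site that disrupts a gene. A heavier inoculum could also give both smaller pellets and a higher titre.

Freeze plenty of it now, before further passaging, as unusually high producers can be unstable. Then streak it out and retest three single colonies alongside a typical clone and the empty vector, with matched inocula and separate seed cultures. Take dry weights and whole broth titres on days 4, 6, 8 and 10. If your medium contains oil or solids, wash the pellets well or use DNA content for biomass. Similar yield per gram would mean it simply grows better, while a higher one means the cells are more productive. If the advantage vanishes, suspect the inoculum or instability.

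In the same run, grow the typical clone with springs or glass beads. If breaking up its pellets takes it towards 1150, morphology explains much of the gain, and you can use that with any of your strains.

The apramycin PCR only shows that the marker is there, so check the insert and both attachment junctions in all four clones, and measure copy number by qPCR against a single-copy gene. If the high titre repeats, sequence that clone and your parent, ideally with long reads, and recreate any promising change in a clean background.

Should it hold its titre through about five passages without apramycin, use it as your lead producer even before you know why, and report it separately from the other three.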